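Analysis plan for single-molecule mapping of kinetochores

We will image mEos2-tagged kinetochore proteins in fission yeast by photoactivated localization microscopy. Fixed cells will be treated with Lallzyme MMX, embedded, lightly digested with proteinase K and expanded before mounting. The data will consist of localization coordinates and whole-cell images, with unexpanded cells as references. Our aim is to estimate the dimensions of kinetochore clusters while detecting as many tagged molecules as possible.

Only samples whose walls were digested without protease inhibitors will be analyzed. At 3 U/ml measured proteinase K activity, Lallzyme's own protease appears necessary for homogenization. Inhibiting it to save mEos2 risks stunted or uneven expansion, which precise localization cannot correct. We will instead preserve fluorophores by withholding detergent before wall digestion and polymerizing with 0.05% fresh glutathione. Because evidence for the inhibitor effect is thin, a separate PMSF control will check it. Coordinates will be divided by the measured expansion factor only where cell and nuclear enlargement agree.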